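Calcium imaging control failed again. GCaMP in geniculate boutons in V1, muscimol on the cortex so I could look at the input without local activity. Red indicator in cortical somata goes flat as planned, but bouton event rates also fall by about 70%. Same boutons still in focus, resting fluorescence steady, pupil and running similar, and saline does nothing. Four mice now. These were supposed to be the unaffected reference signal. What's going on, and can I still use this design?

My best bet is that the input really has fallen. Cortical muscimol can remove most of the firing in geniculate axons while local neurons go almost silent, so a 70% drop is plausible and the boutons can't be assumed to be an unaffected reference. The effect isn't consistent across preparations and its mechanism is unsettled, so check it in yours. Your controls argue well against movement, arousal and vehicle effects.

I'd consider these causes:

1. Losing layer 6 feedback has reduced geniculate firing. Any method of silencing cortex shares this problem.
2. Muscimol is acting on the terminals, possibly through GABA-A receptors. At high concentrations it can also activate GABA-B receptors, reducing calcium entry per spike so that events fall below your detection threshold. Co-apply a GABA-B antagonist such as SCH50911 or CGP55845 to test that part, and use the lowest muscimol dose that flattens the somata. Include an antagonist-only control.
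3. Muscimol has reached the thalamus. This is unlikely with a small topical dose, but worth checking with fluorescent muscimol after large or deep injections.

The quickest clean test is to record retinotopically matched dLGN spikes during your usual application. Unchanged firing puts the effect at the terminals, while reduced firing points to feedback or spread. Meanwhile, reanalyze your four mice using stimulus-averaged ΔF/F without event detection, since smaller transients can masquerade as fewer events.

The design works as planned if a lower dose or the antagonist restores bouton responses while the somata stay silent. Otherwise, treat the bouton signal as residual input during cortical silencing, and use dLGN spiking as your reference, measured in both conditions. Optogenetic silencing through interneurons isn't an automatic fix, because it also removes feedback and the released GABA can reach the same receptors.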